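It seems safe, in lipid research, to assume that a mutant reaching the right membrane has lost only its advertised activity. ATG2A, however, both bridges membranes and passes lipids between them, and mutants built to stop the passage may weaken the bridge. Any alteration to a part with two duties can make one seem more essential than it is.

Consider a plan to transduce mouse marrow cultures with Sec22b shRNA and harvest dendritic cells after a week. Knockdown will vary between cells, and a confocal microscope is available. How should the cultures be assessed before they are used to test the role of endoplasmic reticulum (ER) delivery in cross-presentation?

Sec22b sits on a busy transport route, so its removal may stop more than one process and inflate the one being studied. ER delivery matches lipid passage, and storage endosomes match the bridge.

These endosomes, marked by IRAP and syntaxin 6, can virtually vanish although ER and lysosome stains are unchanged. IRAP loss by itself makes phagosomes mature faster and cross-presentation decline, making it a plausible, unproven confounder.

Co-stain both markers with Sec22b and acquire at least ten unsaturated planes, matching settings to non-targeting cells. Use the uneven knockdown as a dose series by plotting intensities per cell. If both track Sec22b, pulse with ovalbumin beads for 20 minutes, chase for zero or 40, and measure LAMP1, Rab7 and remaining antigen on isolated phagosomes.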